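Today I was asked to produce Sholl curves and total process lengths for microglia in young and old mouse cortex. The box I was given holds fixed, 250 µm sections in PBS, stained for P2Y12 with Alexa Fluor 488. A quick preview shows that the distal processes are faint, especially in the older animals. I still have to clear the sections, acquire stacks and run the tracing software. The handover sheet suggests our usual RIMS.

Losing faint tips would mimic age-related retraction. RIMS risks that because its concentrated iohexol dims xanthenes, Alexa Fluor 488 included. I will try OPTIClear, cutting iohexol to 32% and rebuilding the refractive index with 25% 2,2'-thiodiethanol and 20% N-methylglucamine (all w/v, pH 7-8). Sections will soak in at least three volumes at 37 °C for six hours.

Dimming should lessen but persist, and better tracing is unproven. On spares, I will compare each medium's background-corrected surface brightness with PBS at matching settings, then give both ages the brightest medium that reveals deep tips.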